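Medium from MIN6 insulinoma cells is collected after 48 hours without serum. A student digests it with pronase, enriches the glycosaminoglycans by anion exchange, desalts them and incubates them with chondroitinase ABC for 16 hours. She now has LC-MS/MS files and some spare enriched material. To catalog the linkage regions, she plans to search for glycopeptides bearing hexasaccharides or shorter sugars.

Question 1. What could her search miss?

It could miss octasaccharides, possibly the main remnant. Nucleic acids co-purify on anion exchange and inhibit chondroitinase, even over 16 hours.

Question 2. How should she search the existing files?

She should keep the hexasaccharide (993.2809 Da) and add up to four disaccharides of 379.1115 Da each, allowing 79.9568 Da per sulfate.

Question 3. How should she prepare the spare material?

She should apply benzonase for two hours at 37 °C in magnesium-containing buffer at pH 8.0, heat-inactivate, ultrafilter, and only then add chondroitinase.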